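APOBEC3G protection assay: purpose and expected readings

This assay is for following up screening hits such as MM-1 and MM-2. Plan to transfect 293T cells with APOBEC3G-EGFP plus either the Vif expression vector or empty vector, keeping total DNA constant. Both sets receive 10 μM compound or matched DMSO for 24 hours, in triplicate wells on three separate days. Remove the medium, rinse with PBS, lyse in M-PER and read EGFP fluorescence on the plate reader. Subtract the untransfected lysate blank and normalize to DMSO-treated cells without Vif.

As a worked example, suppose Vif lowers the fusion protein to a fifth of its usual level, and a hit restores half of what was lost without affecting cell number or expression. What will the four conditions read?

After blank subtraction, lysate fluorescence should be proportional to the amount of APOBEC3G-EGFP. Setting DMSO-treated cells without Vif to 100%, Vif leaves 20%. The loss is 80 points, so restoring half adds 40.

A compound that fluoresces in the EGFP channel could imitate that rescue, and the untransfected blank would not correct for it unless it were also treated. However, the medium is removed and the cells are rinsed before lysis, so only retained compound contributes. To explain the result, that residue would need to give 40% of the full signal from an overexpressed fluorescent protein. This would require an unusually bright, cell-accumulating compound, and nothing suggests that MM-1 or MM-2 is one. The design would also expose it, since the compound-treated wells without Vif would rise by a similar amount, to about 140%.

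Another possibility is that degradation releases intact, fluorescent EGFP, making the loss look smaller than it is. Vif sends APOBEC3G to the proteasome, which generally consumes the attached tag as well, so any surviving fragment is unlikely to change the readings appreciably. Effects on cell number and general expression are excluded by the example.

The four conditions should therefore read about 100% for DMSO without Vif, 100% for compound without Vif, 20% for DMSO with Vif and 60% for compound with Vif. The hit gives a threefold increase over the Vif control, corresponding to 50% rescue, calculated as (60 − 20)/(100 − 20). The unchanged reading without Vif supports protection from Vif-dependent loss.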